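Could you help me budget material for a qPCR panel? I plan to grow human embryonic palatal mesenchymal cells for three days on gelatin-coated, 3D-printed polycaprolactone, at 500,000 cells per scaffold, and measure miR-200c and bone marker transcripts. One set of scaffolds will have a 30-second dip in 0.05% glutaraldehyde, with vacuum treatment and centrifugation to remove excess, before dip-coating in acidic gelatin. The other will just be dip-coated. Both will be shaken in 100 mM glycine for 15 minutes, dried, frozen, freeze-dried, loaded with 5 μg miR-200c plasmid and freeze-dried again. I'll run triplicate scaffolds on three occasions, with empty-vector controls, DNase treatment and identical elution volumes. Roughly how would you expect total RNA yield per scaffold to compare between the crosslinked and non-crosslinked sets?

Total RNA will mostly follow the number of living cells on each scaffold at day three, so the question is whether crosslinking changes survival or attachment.

Free glutaraldehyde is cytotoxic, but very little should reach these cells. A 0.05% solution is about 5 mM, so if roughly 20 μL remains after vacuum treatment and spinning, you carry over about 0.1 μmol. Much of that will react with gelatin, and each millilitre of glycine then supplies 100 μmol of amine, about a thousandfold excess, to cap what remains in a thin, accessible coating. Toxicity would require an appreciable amount to escape both steps, which is unlikely.

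Uncrosslinked gelatin dissolves more readily at 37 °C, but an adsorbed layer and serum proteins from the medium should still support attachment. Any difference in cell retention should be modest and would probably favour the crosslinked set. Plasmid release and miR-200c levels may differ, but these contribute little to total RNA.

At roughly 10 to 20 pg per cell, 500,000 cells contain 5 to 10 μg of RNA. Incomplete seeding and extraction from the pores will reduce that, so budget on the low side. Even 1 μg covers a miRNA assay and a typical bone marker panel, provided your extraction retains small RNAs.

I would expect similar yields from the two sets, roughly 1 to 5 μg per scaffold, so plan the same number of scaffolds for each.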